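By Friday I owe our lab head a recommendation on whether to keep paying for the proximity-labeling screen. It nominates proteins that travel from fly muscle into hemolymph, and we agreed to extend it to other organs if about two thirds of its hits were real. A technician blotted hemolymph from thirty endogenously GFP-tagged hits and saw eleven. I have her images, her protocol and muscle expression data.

Eleven of thirty looks like a reason to cancel, but our threshold concerns proteins that circulate, and she counted proteins that show on a blot. Between the two lie misfolded fusions, cleaved tags and antibody background, which can remove half or more. At 50% sensitivity, a screen that just met our standard would give about ten bands. At 90%, it would give eighteen. The decision hangs on a number we haven't measured.

First I'll order lines for proteins independently known to circulate, five at minimum and preferably ten or more. They need endogenous tags like ours and a similar range of size, processing and abundance. Choosing only abundant ones could get a good screen cancelled.

Next we'll run them beside the candidates under her protocol, with untagged flies to reveal background and intracellular GFP flies to reveal leakage. In every lane, detection means a reproducible band of the predicted size, above leakage and absent from untagged flies. Every control counts, visible or not. If none shows, we fix the assay.

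Then I'll calculate s = k/n from the k detected among n controls, with 1 − s as the miss rate. The 95% Wilson bounds on s are [k + 1.92 ± 1.96√(k(n − k)/n + 0.96)]/(n + 3.84).

A perfect screen predicts 30 × s bands, and an acceptable one predicts 20 × s. I'll compare our count with both across those bounds, allowing for sampling noise in the count too. If well-matched controls nearly all appear, eleven argues against extending. If they appear about as often as our hits, these blots give no reason to stop.

I can't shortcut this by declaring highly expressed blanks false. I'll check whether transcript levels even differ between seen and unseen lines with a Mann–Whitney test. The nineteen remain inconclusive, and the important ones merit enrichment.

On Friday I'll recommend holding the decision until the controls are run.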